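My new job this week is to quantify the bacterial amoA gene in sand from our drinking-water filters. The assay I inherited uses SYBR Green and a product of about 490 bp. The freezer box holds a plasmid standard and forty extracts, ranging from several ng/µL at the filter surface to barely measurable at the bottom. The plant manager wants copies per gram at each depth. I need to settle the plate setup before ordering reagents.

Ordinarily I would dilute the plasmid in water and trust a good standard curve, but that curve cannot tell me whether standards and samples amplify alike. With long products, wells holding very little DNA can run less efficiently. Lagging standards could inflate my surface counts severalfold, while the deep extracts might lag too, distorting the depth profile.

The main fix is carrier DNA in the shared master mix. Putting it only in the standard diluent would leave the deep samples mismatched, and I cannot assume BSA does the same job.

1. I will linearize the standard and check that my carrier, pUC19, has no primer binding sites.
2. Each 20 µL reaction will get 10 µL of 2x mix, primers at their optimized 0.2–0.4 µM, 1 µL of 1 ng/µL carrier, template and water. That gives 0.05 ng/µL carrier, including in the blanks.
3. The evidence comes from one laboratory and some mixes may not respond, so I will first try 0, 0.025, 0.05 and 0.1 ng/µL on high and low standards and on surface and deep extracts. Higher doses can give misleading efficiencies above 100%.
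4. I will export ROX-normalized fluorescence without baseline subtraction, estimate baselines in LinRegPCR, and fit log10 fluorescence against cycle over four to six exponential cycles. Percent efficiency is 100 × (10^slope − 1).
5. I will keep the lowest dose that brings standards and samples into agreement within 70–110%.
6. I will recalculate copies at thresholds spanning a tenfold range, since drifting estimates would suggest a remaining mismatch.
7. I will confirm negative blanks and unchanged melt peaks, test inhibition separately and, if I can get some, measure known genomic DNA at high and low concentrations.

After that I can run all forty extracts and convert to copies per gram.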